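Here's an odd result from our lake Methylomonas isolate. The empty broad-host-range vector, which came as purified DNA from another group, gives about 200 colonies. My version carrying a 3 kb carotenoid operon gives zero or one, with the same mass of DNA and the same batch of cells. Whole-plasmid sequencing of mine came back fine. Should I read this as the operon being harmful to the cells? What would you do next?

Not yet, because the plasmids differ in source as well as insert. My first suspect is restriction by your isolate. The other group's DNA may carry protective methylation from its host, or lack methylation that your isolate attacks, and a correct sequence wouldn't rule out either.

Put the empty vector through the same E. coli strain and miniprep as your construct, and ask the group which host and purification they used. Then transform both of your preps alongside their original, at equal molar amounts measured by fluorescence.

If your empty vector also fails, the host or prep is responsible. Remake the construct their way, and clean up the DNA if they used the same strain. If their host is unknown, compare equal amounts of empty vector from strains with both Dam and Dcm methylation (TOP10), Dam only (BL21) and neither (JM110), adding vector reisolated from your Methylomonas transformants if you can. Unmethylated DNA helps in many bacteria but can fail outright in some methanotrophs, so your isolate's preference needs testing.

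If your empty vector works, the insert is implicated, but it could simply add restriction sites. Size alone is unlikely to cost a hundredfold. Test a version with the promoter removed. Recovery of colonies would point to harmful expression, perhaps through competition for isoprenoid precursors, so use a weaker or inducible promoter. Continued failure favours restriction, and I would then mate it in from S17-1, provided the vector has an oriT.

Keep the plates an extra week or two for slow growers, and save any rare colonies. Deletions in their operon would support toxicity, while an intact plasmid that retransforms well after extraction from Methylomonas would support restriction.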